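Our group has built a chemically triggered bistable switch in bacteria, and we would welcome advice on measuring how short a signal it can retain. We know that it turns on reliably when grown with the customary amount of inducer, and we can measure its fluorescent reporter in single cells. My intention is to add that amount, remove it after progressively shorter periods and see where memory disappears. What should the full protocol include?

Above all, it should include several concentrations. Success under continuous induction says little about speed, and a fivefold increase can sometimes reduce an exposure of hours to around thirty minutes. That benefit has not been mapped widely, so establish it for your own circuit and inducer.

Begin with 1, 2.5, 5 and 10 times your customary amount. Apply each for 15, 30 and 60 minutes and for one period you know works, monitoring growth throughout.

Next, wash twice and let the bacteria divide several times in plain medium. Carry along a pulsed version without the feedback repressor, whose signal should disappear. Classify cells as on by comparison with an uninduced culture.

Decide what proportion must switch, and locate the shortest adequate pulse at every concentration. Expand upward until you meet a plateau or toxicity, then narrow the time intervals. Confirm that the state persists under the conditions of intended use.

Present each duration with its concentration, proportion switched and time since removal. If the eventual signal will be weak, judge the switch at that weak level.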